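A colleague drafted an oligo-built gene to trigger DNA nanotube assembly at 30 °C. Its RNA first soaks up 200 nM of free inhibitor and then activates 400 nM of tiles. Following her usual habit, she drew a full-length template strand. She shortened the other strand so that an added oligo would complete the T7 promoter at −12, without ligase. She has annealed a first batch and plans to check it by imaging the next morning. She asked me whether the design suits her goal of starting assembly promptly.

The gene should work, but she has built the slow version. Keeping the template whole seems sensible because the polymerase reads it, yet it puts the nick in the non-template strand. At this position and temperature, she should expect to wait roughly twice as long as with a template nick, which behaves much like an unbroken promoter. Weaker polymerase binding is a possible but unproven explanation.

I recommended reversing the layout. The non-template oligo should carry the upstream docking arm, the complete promoter and the transcribed region. The template oligo should cover the transcribed region and stop with its 3′ end at −12. The activator should then fill in the remaining template bases and grip the arm stably, and she should add at least one equivalent.

Her morning images would probably miss the problem, because either gene could have activated all the tiles by then. She needs time courses of both layouts beside intact and activator-free controls, with one transcript and one enzyme batch. She should record onset and half-response times at DNA concentrations up to about 100 nM and at 1–4 U/µL polymerase. Slowness in her original construct would not by itself mean poor annealing.

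For scheduling, the half-response time is approximately lag + (free inhibitor + half the target concentration) / RNA production rate. She needs 200 + 200 = 400 nM of RNA, so halving the rate doubles the wait after the lag. This assumes steady synthesis and fast one-to-one binding. With a direct RNA reporter, she could compare early slopes instead.

The ranking is firmer than the ratio, since the evidence is indirect and covers few constructs. Other junction positions, temperatures, promoters or polymerases need fresh measurements. She should also keep her first batch. If she later wants one product to assemble after another, it can delay that gene alone, whereas cutting polymerase would delay them all.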